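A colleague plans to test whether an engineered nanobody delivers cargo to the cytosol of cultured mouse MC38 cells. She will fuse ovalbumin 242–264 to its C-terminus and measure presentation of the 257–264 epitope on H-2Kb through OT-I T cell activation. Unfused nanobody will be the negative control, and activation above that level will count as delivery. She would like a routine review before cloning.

The cargo needs changing, because it has a native upstream flank and stops exactly at the epitope. With the HLA-A*02:01 pp65 epitope on an IgG heavy chain's C-terminus, that layout loads surface MHC-I without cell entry, and a native tail prevents it. Those findings have not been established for her system, but she cannot assume that activation means delivery.

She should start with ovalbumin 242–277, which adds 13 native residues. A token extension is unwise, as pp65 tails under about seven residues give no display.

Next, she should expose H-2Kb cells to 4 µM fusion, nanobody alone or minimal peptide for 3 hours at 4 °C and stain cold for peptide–MHC. A failed peptide control calls for troubleshooting, while fusion staining above the nanobody calls for a different tail.

Otherwise, because T cells can sense what staining overlooks, she should compare the fusion with an escape-deficient version in her OT-I assay at 37 °C and her working dose. Two positives mean redesign, and two negatives mean investigating delivery and processing. If only the escape-competent fusion activates, she should adopt it.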